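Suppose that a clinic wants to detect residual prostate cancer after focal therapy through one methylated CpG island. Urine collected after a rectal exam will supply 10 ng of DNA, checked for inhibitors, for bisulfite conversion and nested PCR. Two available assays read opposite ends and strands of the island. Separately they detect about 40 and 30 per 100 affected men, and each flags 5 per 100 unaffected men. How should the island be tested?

Inhibition is the customary worry with urine, but these extracts will be screened for it. More consequential is that two measurements of one property draw on a tiny amount of broken material. When targets are rare and travel on separate pieces, one can reach the tube while its neighbour does not, so the measurements probably miss different specimens.

Here fragmentation separates the island's ends, and conversion makes its strands distinct templates. A seventh of the converted DNA holds only about 430 copies of each target before losses, few of them from tumor. Choosing the better assay and dismissing the other as redundant would probably leave detectable disease unreported.

In low-input urine, assays on one island often find substantially different patients, even after a rectal exam. Forecast their joint yield by starting from independence: 40 + 30 − (40 × 30)/100 = 58. Then keep about 0.7 of the gain over the better assay, giving 40 + 0.7 × 18, or about 53. The same calculation raises false positives from 5 to about 8 per 100.

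Run both assays on every specimen, call the island positive if either amplifies, and record the stronger signal. The factor of 0.7 rests on little evidence and may differ after therapy, so pilot the pair on urine from treated men with and without residual disease. Retain the second assay if its extra detections justify the extra false alarms.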